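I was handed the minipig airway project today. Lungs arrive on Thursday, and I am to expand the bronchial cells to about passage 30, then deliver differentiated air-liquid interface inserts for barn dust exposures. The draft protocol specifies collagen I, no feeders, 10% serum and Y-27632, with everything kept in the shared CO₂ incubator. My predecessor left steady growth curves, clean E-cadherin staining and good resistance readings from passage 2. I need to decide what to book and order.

The shared incubator means thirty passages in ambient oxygen. Cells raised that way look fine, then almost always fall apart during differentiation, whatever oxygen they get at that point. Neither the growth curves nor those early inserts can reassure me. I will book the tri-gas incubator and expand at 2% O₂ starting Thursday, then differentiate in ambient oxygen with Y-27632 still in the medium. Since the evidence is thin, I will watch passage 30 pilot inserts for three weeks for detachment or falling resistance before scheduling any dust exposures.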